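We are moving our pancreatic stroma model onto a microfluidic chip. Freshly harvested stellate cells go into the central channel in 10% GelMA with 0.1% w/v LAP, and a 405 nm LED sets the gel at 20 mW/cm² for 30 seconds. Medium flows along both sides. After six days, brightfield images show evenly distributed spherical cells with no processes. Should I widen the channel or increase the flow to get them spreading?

Blaming the chip now could mean redesigning it around dead cells. Illuminated LAP generates radicals in a channel just as in a mold, and stellate cells can succumb even when they tolerate LAP or light separately. Your dose is 20 × 30 = 600 mJ/cm², and your LAP is 1 mg/mL. A tenth of that concentration can already harm them.

Perfuse a live/dead stain first. For the next loading, the key change happens in the flask. Incubate the cells at 37 °C for two hours with 5 mM N-acetylcysteine, diluted into medium from a neutralized stock, to build up their antioxidant defenses. Rinse three times in PBS so the gel can still set, then harvest, load and illuminate without delay.

Also try LAP near 0.1 mg/mL, keeping the least initiator and light that give adequate stiffness. Rescue is incomplete, and unproven at your present concentration, so run chips with and without pretreatment. If death persists, expose gel-free cells to LAP, light, both or neither. Revisit flow once you know they survive curing.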